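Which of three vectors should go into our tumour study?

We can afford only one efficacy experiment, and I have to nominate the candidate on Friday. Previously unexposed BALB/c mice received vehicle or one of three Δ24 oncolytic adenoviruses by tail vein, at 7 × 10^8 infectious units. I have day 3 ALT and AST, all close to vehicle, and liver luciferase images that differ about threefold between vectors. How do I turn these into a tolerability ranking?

Most people would call the enzymes a tie and choose the dimmest liver. However, reporter differences of a few fold need not predict toxicity, and your bleed could have missed an injury that had already resolved.

Incoming capsids probably cause an early enzyme rise, which tracks the death of Kupffer cells, the liver's macrophages. It can be gone by day 3. A later injury, linked to viral gene expression in the liver, can be severe. You have tested only for that one, so make Friday's nomination conditional on this experiment.

1. Dose fresh mice, including vehicle controls, and **bleed every group at about 12 hours and again at 48–72 hours**. Don't reuse your animals, because a second dose may not provoke the early response.
2. Write down each vector's physical particle dose. Matching infectious units does not match capsid load.
3. Set humane endpoints beforehand. Look for transient lethargy, prostration and bluish extremities 10–30 minutes after injection, then monitor and weigh through 72 hours.
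4. Assay ALT and AST for hepatocyte injury, plus LDH as a nonspecific sign of Kupffer cell death. Early ALT alone may leave your candidates tied.
5. Run one-way ANOVA at each time, using Tukey's test to compare candidates or Dunnett's to compare them with vehicle.
6. Favour the candidate with the least injury across both times, provided weights and clinical signs agree. If you can, check Kupffer cell loss by flow cytometry in extra mice at 12 hours. Keep imaging as a separate readout.

Some Δ24 vectors show only the early rise in BALB/c mice, but that evidence is thin and labs disagree about late injury. Before committing, pilot 6, 12, 24, 48 and 72 hours against vehicle in the strain that will carry your tumours.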